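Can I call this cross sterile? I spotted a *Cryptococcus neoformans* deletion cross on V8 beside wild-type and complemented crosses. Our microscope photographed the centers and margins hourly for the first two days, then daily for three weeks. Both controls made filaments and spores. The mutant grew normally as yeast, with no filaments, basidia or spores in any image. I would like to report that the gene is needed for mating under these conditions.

Yes, report that. Spots become misleading when you infer direction from a reduced late fringe, because a mutant missing a repressor may filament at around 8 hours and look weak afterward. That situation calls for early scoring of the interior of a dilute spread.

Your images cover those first hours, and the mutant never filamented at all. Ordinary spots are adequate for complete sterility, and complementation links the defect to your gene. Experience with fringe reversal is mixed among labs, so check your own strains if a partial phenotype turns up.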